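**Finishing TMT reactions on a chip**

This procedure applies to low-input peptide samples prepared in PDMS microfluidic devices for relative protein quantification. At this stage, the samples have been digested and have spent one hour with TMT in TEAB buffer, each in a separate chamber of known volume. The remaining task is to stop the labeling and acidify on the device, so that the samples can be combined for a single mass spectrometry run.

1. Prepare 200 mM Tris, pH 8, as the quencher. Reserve hydroxylamine for tube work, because following it with formic acid in PDMS can leave dark channels and obstructing bubbles.
2. Confirm that the chambers hold 2.7 times the labeling volume, so that both additions fit.
3. Divide the labeling volume by three and add that much Tris. The resulting 50 mM of primary amine uses up unreacted TMT.
4. Incubate for an hour with shaking. A 15-minute quench is too brief where mixing can take 20 minutes.
5. Match the current volume with 10% formic acid to obtain 5%. Samples with acid-cleavable surfactant get 55 minutes at 40 °C, while others may need less.
6. Combine the samples and clean them on C18 to remove salts.

Qualify each new device with a photographed blank run, as this guidance rests on visual observations from a single platform. If bubbles or darkening appear, leave out the quencher and TEAB in turn before altering pressure. Verify the quench by adding unlabeled peptide after step 4. Any tagging calls for more time or more Tris.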